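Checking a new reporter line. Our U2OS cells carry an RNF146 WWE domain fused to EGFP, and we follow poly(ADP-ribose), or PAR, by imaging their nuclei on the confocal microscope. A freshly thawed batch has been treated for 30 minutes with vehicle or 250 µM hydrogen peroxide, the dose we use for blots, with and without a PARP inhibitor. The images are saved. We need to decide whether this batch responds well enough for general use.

1. Check what produces the signal. WWE sensors built on split luciferase can lose luminescence above about 50 µM peroxide, so they need low doses and a nonbinding mutant to expose interference. This probe is read by EGFP fluorescence, so that ceiling does not apply. Keep the 250 µM treatment and analyze the images as usual.
2. Confirm that all groups were imaged with identical settings, because changes in gain or laser power alter which foci are detected.
3. Outline the nuclei, subtract background, and count foci using one threshold throughout. The probe gathers where PAR forms, so its distribution is more informative than its total brightness.
4. Average the counts within each well, then compare peroxide with vehicle. Wells are the replicates because their cells share a treatment.
5. Check that the PARP inhibitor reduces the response, since this ties the foci to PAR synthesis.
6. Release the batch if peroxide gives a clear increase that the inhibitor blocks. There is no reason to repeat the test at a lower dose.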